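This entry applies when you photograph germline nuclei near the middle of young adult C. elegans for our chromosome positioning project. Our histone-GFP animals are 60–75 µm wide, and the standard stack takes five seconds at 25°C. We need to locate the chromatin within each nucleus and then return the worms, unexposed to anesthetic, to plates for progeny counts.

1. Add 30 µm beads to cold 30% w/v Pluronic F127. Gel alone permits roughly 120 µm of movement per stack, and 40 µm beads still permit about 25 µm.
2. Surround the worms with suspension and press the coverslip onto one bead layer within two minutes, before it gels. Flattening them to half their diameter or slightly less provides the friction needed for 1–2 µm.
3. Release them with buffer within ten minutes, because brief compression is well tolerated.
4. Check stillness by time-lapse and recovery against unmounted controls, because outcomes differ across labs.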